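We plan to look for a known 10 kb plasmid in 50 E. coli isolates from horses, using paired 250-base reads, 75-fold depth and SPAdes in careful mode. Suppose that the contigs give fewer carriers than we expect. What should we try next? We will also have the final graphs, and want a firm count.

The graphs are tempting, but they are made by the same simplification as the contigs, and two tests open to the same error can agree without being right. Fly geneticists meet a looser version: two ways of disabling a gene can both sicken flies although inherited null mutants are healthy, possibly because sickness registers unrelated artifacts alike.

For you, an empty graph could make an undercount look confirmed. SPAdes can lose a complete plasmid from both files while the reads still hold it, so go to the reads next. Map each negative isolate against the plasmid plus its assembly, accepting nearly full coverage at carrier-like relative depth. Then reassemble with plasmidSPAdes and search again. Failure there doesn't establish absence, because it misses plasmids with chromosome-like coverage, so decide unclear cases by PCR on the sequenced extract.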